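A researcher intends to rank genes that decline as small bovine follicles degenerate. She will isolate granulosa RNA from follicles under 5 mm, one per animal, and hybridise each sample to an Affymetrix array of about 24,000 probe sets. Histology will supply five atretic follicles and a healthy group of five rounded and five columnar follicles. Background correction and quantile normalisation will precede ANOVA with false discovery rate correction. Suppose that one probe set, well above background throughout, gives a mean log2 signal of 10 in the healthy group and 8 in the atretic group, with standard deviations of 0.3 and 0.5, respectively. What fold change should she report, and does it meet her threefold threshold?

She should report a fourfold decrease in atretic follicles, which meets her threefold threshold.

The signals are on a log2 scale, so the fold change comes from their difference. Atretic minus healthy is 8 − 10 = −2, giving an atretic-to-healthy ratio of 0.25. A threefold change requires a difference of about 1.58 log2 units, and this probe set exceeds that. Because it is well above background in both groups, the ratio is not an unstable comparison of signals near the detection limit.

Combining rounded and columnar follicles could make the healthy mean misleading if the two types expressed this gene very differently. However, the standard deviation across all ten is only 0.3, so any difference between them is small beside the two-unit fall. Pooling them is reasonable here.

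The decline is also large relative to its uncertainty. Each follicle comes from a different animal, giving ten and five independent replicates. The pooled standard deviation is about 0.37 and the standard error of the difference about 0.20, so t is roughly 10 on 13 degrees of freedom. The corresponding P value is below one in a million, small enough to survive false discovery rate correction across 24,000 probe sets.

She should list the gene as fourfold lower in atresia, with a log2 fold change of −2 and its adjusted P value, and rank it accordingly.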